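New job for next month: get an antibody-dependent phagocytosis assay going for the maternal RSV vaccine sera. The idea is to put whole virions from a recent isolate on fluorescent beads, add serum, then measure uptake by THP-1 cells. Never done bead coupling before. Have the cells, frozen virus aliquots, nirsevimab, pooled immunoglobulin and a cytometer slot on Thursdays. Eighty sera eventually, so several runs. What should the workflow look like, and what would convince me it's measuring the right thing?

I'd establish the assay with biotinylated, stabilised prefusion F on 1 µm fluorescent NeutrAvidin beads, then bring in virions. Coupling is easier, it matches the vaccine antigen, and it's your fallback. Virions also detect infection-induced antibodies, including those against G.

For virions, activate carboxylate beads with EDC/sulfo-NHS in MES at pH 6 for 20 minutes. Wash, add freshly thawed, purified virus in PBS for two hours at about 20°C, then quench and block with BSA. Avoid Tris and carrier protein during coupling, and treat the beads as infectious.

Keep cold purification steps short and use virion beads the same day, since some isolates lose prefusion F faster at 4°C than at 20°C, which could understate vaccine responses. Coupled virions may behave differently, so before storing a batch, compare both temperatures against fresh beads over your intended storage time.

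Incubate about a million beads per well with heat-inactivated serum for two hours at 37°C, piloting dilutions from 1:50 to 1:5,000. Wash, add 25,000 THP-1 cells, incubate overnight on Wednesday and fix on Thursday. Score percentage positive multiplied by their geometric mean fluorescence.

I'd be convinced by titratable pooled immunoglobulin activity, low uptake with no serum or mock-preparation beads, and inhibition by Fc receptor blockade and cytochalasin D. Use nirsevimab staining each run, alongside palivizumab for total F, to confirm prefusion F survives coupling and any storage. Nirsevimab's modified Fc makes it a poor phagocytosis standard.

Run duplicates, keep each woman's samples together, and normalise to an immunoglobulin curve on every plate. Include two bridging sera, aiming for under 25% variation between runs, and keep THP-1 cultures below a million per mL.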